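A quick look at isolated nerve terminals fixed in formaldehyde might persuade you that they are large and often paired in synapses. Some of those objects can be unrelated particles stuck together, probably because the fixative keeps linking them. An unfixed sample shows how dispersed they really are.

Likewise, an amyloid peptide can seem absent from mouse brain plaques after paraformaldehyde and formic acid, yet show up with Bouin's fixative. Weak fixation is a possible explanation. In each case, an apparent biological property comes from the preparation, and a different preparation exposes it.

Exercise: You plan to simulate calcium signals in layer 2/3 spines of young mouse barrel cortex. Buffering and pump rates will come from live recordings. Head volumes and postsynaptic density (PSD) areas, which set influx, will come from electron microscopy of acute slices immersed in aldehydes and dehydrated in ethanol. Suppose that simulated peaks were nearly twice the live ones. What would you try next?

Solution: Question the geometry first. Like the terminals' size and the plaques' composition, it is known from only one treatment. Here, shrunken heads receiving an undiminished influx would produce excessive peaks, and adding buffer to fit them would bury the error.

This processing can reduce heads substantially while sparing PSDs, though results elsewhere are inconsistent. Swapping fixatives would leave the conventional dehydration untested, so check against high-pressure-frozen, freeze-substituted tissue from the same mice. Compare head areas and PSD lengths separately in around 300 profiles per condition. Meanwhile, rerun the model with head diameters ×1.22, head volumes ×1.81 and PSDs unchanged.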